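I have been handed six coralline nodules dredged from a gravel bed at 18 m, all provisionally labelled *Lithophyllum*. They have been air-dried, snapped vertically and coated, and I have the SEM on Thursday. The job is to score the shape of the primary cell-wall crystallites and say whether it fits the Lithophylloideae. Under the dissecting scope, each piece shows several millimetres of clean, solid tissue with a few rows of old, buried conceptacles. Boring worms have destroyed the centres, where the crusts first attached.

Those buried conceptacles catch my eye, because they may supply the tissue that the worms took away. Primary plates are clearest in the hypothallus, and a secondary hypothallus can form where the crust grows back over a conceptacle. The solid bulk is perithallus, where crystallites often look ragged or granular. If I scored there, I could call a rhomboidal specimen granular. Dissolution and recrystallization might be responsible, but that is unproven.

Here is my order of work for Thursday.

1. I will survey each fracture at low magnification, in case any primary hypothallus survives where the crust met its substrate.
2. Where it is gone, I will search the buried conceptacle roofs, near the pore canals, for prostrate cells growing over them.
3. I will go to high magnification at the boundaries between neighbouring hypothallial filaments. I want the outermost wall layer, with crystallites parallel to the membrane. The radial secondary rods and granular lumen lining do not count, and cross walls have little or no primary calcification.
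4. I will look for thin, tightly packed rhomboids about 0.3–0.4 µm across, possibly stacked. I need face-on views, since plates seen edge-on resemble rods tracing the cell outline.
5. I will confirm the shape in several cells, write the tissue beside each score, and compare nodules only within the same tissue.
6. If a nodule has no hypothallus, I will try epithallial and meristem side walls. If they show only irregular grains, I will enter "undetermined."

Rhomboidal plates with radial secondary rods would support the Lithophylloideae, even with granules in the perithallus. Species names would need other characters or DNA.

The evidence for this tissue preference is limited and qualitative, and other labs report mixed results. Published schemes also use epithallial and meristem walls, and hypothallial rhomboids may occur in other clades. I should mount a sequenced *Lithophyllum* too, and check that its tissues differ as I expect.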